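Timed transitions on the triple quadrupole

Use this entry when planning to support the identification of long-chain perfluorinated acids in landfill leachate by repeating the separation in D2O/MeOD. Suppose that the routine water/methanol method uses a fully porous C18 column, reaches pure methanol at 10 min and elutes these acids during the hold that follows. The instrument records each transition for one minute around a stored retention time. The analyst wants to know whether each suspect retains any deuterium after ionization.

Retention times from a final methanol hold do not always survive solvent deuteration. On Kinetex C18 EVO with 0.1% formic acid, long-chain perfluorinated acids and other long-tailed anionic surfactants can arrive up to about 10 min early, as sharper peaks near the gradient's end. Whether our column behaves likewise is unproven, so begin as follows.

1. Inject dodecylbenzenesulfonate, a target acid and a late neutral compound in both eluents, with unscheduled full scan and a long hold. Comparing their times shows which compounds move and how far.
2. Keep the usual negative-mode precursor masses alongside any deuterated alternatives, because these acids lose their only deuterium on ionization.
3. If the surfactants advance, try recording all late transitions from 8 min until past their stored times. A timed transition records nothing outside its window, so an early peak would look like an absent compound.
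4. Inspect 10 to 13 min first, and adjust these provisional limits to fit the standards.
5. Repeat the standards whenever a new MeOD lot is opened, before running leachate.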